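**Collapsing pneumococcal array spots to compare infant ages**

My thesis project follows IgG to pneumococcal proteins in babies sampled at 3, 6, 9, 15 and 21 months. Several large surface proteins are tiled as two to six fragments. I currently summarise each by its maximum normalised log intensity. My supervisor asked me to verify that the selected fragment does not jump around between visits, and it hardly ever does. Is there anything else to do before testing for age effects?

**Accepted answer**

Check whether the fragments change together, and wherever a dominant one sits flat above changing ones, use the mean of all their log intensities, dominant fragment included.

To find candidates, compute between-fragment correlations over visits for each baby and protein, then average across pairs and babies. Plot reactive proteins that do no better than unreactive ones.

Your supervisor's test misses a fragment that plateaus or saturates early. It always gets selected, so the maximum ignores developing responses elsewhere. This is documented only narrowly, so inspect your own curves before switching.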